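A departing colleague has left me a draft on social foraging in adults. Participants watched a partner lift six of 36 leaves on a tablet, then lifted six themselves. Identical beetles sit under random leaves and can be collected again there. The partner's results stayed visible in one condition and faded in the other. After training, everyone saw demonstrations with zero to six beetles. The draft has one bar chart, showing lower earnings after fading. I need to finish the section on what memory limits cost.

Those two bars could mean that everyone forgot a little. They could equally mean that fading led a few trained participants to duplicate the partner's whole set, which requires remembering every leaf. I won't write "memory limits" until I know who did what.

From the raw choices, I'll call someone a duplicator if they match all six leaves on at least half the trials where the partner missed something. Avoiders shun all six on at least half the trials where the partner found something. I'll compare their frequencies by condition, then repeat with cutoffs of one third and two thirds. For scale, retaining four beetles and guessing two leaves yields a duplicate with probability 1/C(32, 2) = 1/496.

The new figure will show neglected beetles (M) and relifted empty leaves (F), by person and by demonstration quality. Duplicators should err most when the partner did worst.

Finally, I'll calculate forgone beetles as (1−p)M + pF, taking p as an untouched leaf's chance of paying. A gap that collapses without duplicators points to them, though only descriptively, as fading helps determine who they are. Their reasons remain open without recall probes and a debrief.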